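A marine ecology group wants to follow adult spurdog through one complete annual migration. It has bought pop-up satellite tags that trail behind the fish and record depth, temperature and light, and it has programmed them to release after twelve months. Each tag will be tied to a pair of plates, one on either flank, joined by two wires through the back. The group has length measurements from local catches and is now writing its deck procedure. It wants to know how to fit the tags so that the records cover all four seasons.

**1. Where should the wires cross the body, and why?**

The front wire should cross the cartilage at the base of the first dorsal spine. This choice matters most. The muscle near the rear of the fin looks attractive because it is clear of the spine, but it is thin. Wires held only by that muscle gradually travel through it, presumably because of the tag's drag, and the whole harness can come away after about six to seven months. Cartilage gives a more lasting anchor.

**2. How is the attachment made?**

First, dissect a carcass of similar size to locate the cartilage and confirm clearance above the vertebral column, since no exact depth has been established.

Prepare two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads to lie under them, 0.8 mm stainless steel wire and a harness of 1 mm braided nylon.

Find the spine at the leading edge of the first dorsal fin. Set a padded plate on each side below the fin, with the front holes over the spine's base.

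Push a hollow needle from flank to flank through the cartilage just where the spine starts. It will resist more than muscle does. Avoid both the hard spine and the vertebrae below.

Pass the second needle parallel to the first, one hole spacing behind, through the muscle under the fin. Draw the wires through and secure the plates.

Finally, make the harness loop long enough for the tag to clear the fin, but short enough to limit entanglement.

**3. How can the group tell whether it worked?**

It should classify every early ending by cause, recover tags where possible and inspect recaptured sharks for wire movement. A tag surfacing early with its plates and harness points to tissue pull-through. These checks matter because the evidence is limited and comes from pregnant females. Smaller animals, other species and periods beyond a year are untested.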